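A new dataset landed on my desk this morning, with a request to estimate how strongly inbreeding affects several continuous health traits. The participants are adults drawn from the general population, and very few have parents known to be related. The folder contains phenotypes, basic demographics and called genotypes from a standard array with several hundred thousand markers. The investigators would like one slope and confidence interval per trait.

Very few related parents means very little true variation in inbreeding, and that is when the choice of coefficient matters most. Random homozygosity at common SNPs could make up much of the variance in a frequency-based score such as F_UNI. Since depression seems to arise chiefly from rare recessives, that portion behaves like error in my predictor. I want F_ROH instead, which counts only long homozygous stretches, where shared descent makes the unobserved rare variants homozygous as well.

The fraction of the slope surviving with F_UNI should be near var(F_ROH)/var(F_UNI). With triple the variance, I'd recover about a third, and a bigger cohort would merely tighten the interval around that shrunken value.

Working within ancestry groups, I'll drop SNPs below 5% minor allele frequency, remove SNPs and people missing over 3% of calls, and skip pruning and imputation. Then I'll find autosomal runs of at least 1,500 kb and 50 SNPs, divide summed kilobases by 3,000,000, and regress each trait on the result plus age, sex and ten principal components.

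Other labs haven't uniformly seen this pattern. I'll test it by putting both scores in one regression, and reconsider if F_UNI takes the effect.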